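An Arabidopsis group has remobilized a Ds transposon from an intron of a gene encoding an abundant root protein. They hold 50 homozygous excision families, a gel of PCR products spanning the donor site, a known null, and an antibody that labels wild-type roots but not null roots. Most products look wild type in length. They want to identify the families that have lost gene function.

Band length equals the distance between primers, whereas protein output depends on the entire locus. A normal band, even with intact exons, therefore cannot justify discarding a family or making it a control.

Measure protein in every family first. Unsaturated root intensity minus image background gives S, which comprises nonspecific signal plus a term proportional to protein. Subtracting the null and scaling gives (S_family − S_null)/(S_wildtype − S_null). Test reproducibly low families for failure to complement the null, then sequence the whole locus, introns included, against the parent. The supporting evidence is one fly allele, so staining must establish whether plants behave similarly.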